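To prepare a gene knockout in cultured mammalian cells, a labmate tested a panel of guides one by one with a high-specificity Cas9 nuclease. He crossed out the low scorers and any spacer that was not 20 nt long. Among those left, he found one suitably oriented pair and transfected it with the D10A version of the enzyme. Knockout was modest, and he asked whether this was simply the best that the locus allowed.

He cannot tell yet, because his filters may have removed the best pair. Guides that cut badly with a high-specificity nuclease, including extended or truncated ones, can work well when paired using its D10A nickase. He should restore the rejected guides and test all opposite-strand, PAM-out pairs within roughly 100 bp directly with that nickase, in three independent replicates. He should rank them by (knockout fraction − background) / transfected fraction and abandon a guide only when all its pairs clearly trail. Rescue is not assured, but neither nuclease activity nor length alone rules it out.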